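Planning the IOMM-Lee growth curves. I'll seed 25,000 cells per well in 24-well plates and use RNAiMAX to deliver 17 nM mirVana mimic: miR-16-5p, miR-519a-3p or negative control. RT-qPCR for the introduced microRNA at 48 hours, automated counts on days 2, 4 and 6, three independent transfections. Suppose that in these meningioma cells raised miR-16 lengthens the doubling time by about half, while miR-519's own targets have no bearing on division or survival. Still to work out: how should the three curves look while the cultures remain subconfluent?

I expect each subconfluent culture to grow roughly exponentially, so the comparison is between slopes on a log plot. A doubling time 1.5 times as long gives two thirds of the control slope.

Could the miR-519 mimic slow growth indirectly by changing miR-16? Mimics can compete with endogenous microRNAs for Argonaute, but the negative control at the same 17 nM should impose a similar load. The two microRNAs have different seeds and come from separate loci, and I have no particular reason to expect either to induce the other. Endogenous miR-16 would have to rise substantially to imitate a mimic, whereas competition would, if anything, lower its activity. Any change in miR-519 caused by miR-16 would be irrelevant to growth under my assumption. I can assay both in the same RNA, but I don't expect this to alter the curves.

I also wonder whether the effect will last six days. Division dilutes the mimic, and a high qPCR signal at 48 hours includes material trapped in endosomes, so it doesn't guarantee lasting activity. Mimics usually work for several days, however, and fading would bring the late slope back towards the control without erasing the gap already established.

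So I expect the miR-519 and negative control curves to overlap, with miR-16 rising more slowly and falling progressively further behind. Taking a rough control doubling time of 24 hours and ignoring the initial lag, the overlapping pair would reach about 100,000 cells on day 2 and 400,000 on day 4. With a 36-hour doubling time, miR-16 would reach about 63,000 and 160,000, or roughly 63% and 40% of control. A well of about 2 square centimetres may be nearly full by day 4, so I would estimate doubling times from the subconfluent counts and treat any narrowing on day 6 as probable crowding or mimic dilution.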